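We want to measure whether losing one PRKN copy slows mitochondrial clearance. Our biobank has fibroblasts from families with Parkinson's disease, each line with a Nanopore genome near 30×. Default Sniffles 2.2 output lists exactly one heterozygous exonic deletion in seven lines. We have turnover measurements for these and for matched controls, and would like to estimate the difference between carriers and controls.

Your estimate assumes each carrier retains one working allele. Reads accumulate in proportion to copies, so one, three and four copies yield relative depths of 0.5, 1.5 and 2. Beyond 50 kb, Sniffles discards deletions whose depth exceeds about 0.66 of their flanks, leaving little room for noise. A second, larger deletion can thus vanish, and a biallelic line would exaggerate your carrier effect.

Leave lines unclassified until you have plotted depth through PRKN and megabases around it. Repeat calling with `--long-del-coverage 1.5` and inspect new junctions. Identify large gains by depth, as retuning and realignment can miss them. Then compare only confirmed carriers with controls.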